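How much drug would you expect to find in a rat's eye after ninety minutes in formalin? In pigmented eyes, for the few drugs checked, most can still be there, although albino eyes keep less and nobody knows quite why. I mention it because a tissue can be thoroughly altered while the thing we measure stays put.

Now to your project.

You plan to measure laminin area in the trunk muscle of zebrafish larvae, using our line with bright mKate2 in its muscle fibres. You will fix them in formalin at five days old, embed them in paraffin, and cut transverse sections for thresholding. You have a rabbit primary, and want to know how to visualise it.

Your fish, like those eyes, go into the fixative loaded with something measurable, and may well come out with it. Their cargo is the reporter, and its persistence would be less welcome than the drug's. Whole fibres could be scored along with their thin laminin borders, greatly overstating the matrix.

In mouse airway, mKate2 can still shine through Texas Red filters after fixation, embedding and dewaxing, just where Alexa Fluor 594 appears. I can only suspect this in fish, so please look before choosing a dye. Dewax sections from a carrier and a non-carrier sibling, mount them with DAPI alone, and photograph every channel at matched settings. If the carrier's fibres are brighter in red, use Alexa Fluor 647, after making sure that they stay below threshold in its channel.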